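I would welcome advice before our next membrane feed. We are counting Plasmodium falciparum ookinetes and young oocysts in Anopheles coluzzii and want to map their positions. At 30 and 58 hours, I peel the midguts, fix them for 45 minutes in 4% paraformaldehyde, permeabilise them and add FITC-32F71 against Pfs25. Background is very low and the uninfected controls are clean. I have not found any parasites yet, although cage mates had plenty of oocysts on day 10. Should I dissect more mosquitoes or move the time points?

Your day 10 oocysts are the telling detail, because each came from an ookinete that crossed the gut wall. Parasites were there and the stain missed them. The likely cause is using 32F71 after paraformaldehyde, which apparently prevents it from recognising ookinetes. Damage to a conformation-dependent epitope is plausible but unproven. More dissections would not help, and clean uninfected controls cannot show that an antibody works.

Confirm this first. Divide bloodmeal ookinetes from a known infected batch, stain one portion unfixed and the other after your fixation, and run uninfected material with both. Do not assume that shortening the fixation will rescue it, or that fixed oocysts will stain.

Keep your 58-hour collection, which falls within the useful 56–62 hour window, but leave those guts intact and unfixed. Stain with FITC-32F71 in PBS and drop the detergent, since Pfs25 is on the surface. Titrate the antibody, starting with 30 minutes at room temperature. That time comes from homogenate staining and may need adjusting. Wash, mount in a known orientation and image promptly within containment. Look for round, green-rimmed bodies on the basal surface.

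Keep your 30-hour collection too, but leave the blood in and cut complete, oriented series of 2 µm sections. Stain with Giemsa and examine at 400–1000×, budgeting 300–400 sections per gut. Follow parasites through adjacent sections so that each counts once. Tally those outside the epithelium, those inside it and new oocysts separately, since many at the wall will not yet have entered. If you need sheets, another antibody, acetone fixation or staining before fixation would each require validation.

For bloodmeal counts, air-dry homogenate on coated slides and fix in ice-cold acetone for two minutes before staining. You will retain binding but lose position.

Continue the day 10 counts for every cohort. Oocyst death can make them lower than the early counts, but they should not be far higher.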